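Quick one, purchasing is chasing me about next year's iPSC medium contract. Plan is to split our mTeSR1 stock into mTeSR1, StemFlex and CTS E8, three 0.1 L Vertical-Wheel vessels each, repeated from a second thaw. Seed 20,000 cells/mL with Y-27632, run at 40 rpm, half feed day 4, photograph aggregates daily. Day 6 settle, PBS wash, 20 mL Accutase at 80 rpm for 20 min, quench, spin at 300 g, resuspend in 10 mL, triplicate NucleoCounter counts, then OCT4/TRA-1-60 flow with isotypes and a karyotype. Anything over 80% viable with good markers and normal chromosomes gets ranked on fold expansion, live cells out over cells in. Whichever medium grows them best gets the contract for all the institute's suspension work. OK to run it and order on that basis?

Since the contract rides on fold expansion, what matters is whether anything besides growth could change that ranking. Your numerator is the number of live cells surviving settling, washing, Accutase and centrifugation. Different media can produce aggregates of different size and compactness, and a fixed twenty-minute digestion may disperse small ones completely while leaving the cores of large ones intact. Those remnants settle out or are undercounted, so the medium that grew the most cells could lose. The viability threshold would not catch this, because the released cells can look perfectly healthy. Photographs would reveal size differences, but not how many cells went uncounted.

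The starting stock also favours one candidate. Cells going into mTeSR1 face only the move to suspension, while the others face an abrupt medium change at the same time, at low density. Y-27632 helps survival, but does not replace adaptation, particularly to lean, albumin-free E8. With doubling taking roughly a day, one day of lag could roughly halve the yield. A second thaw would simply repeat that bias.

I am less worried about the single half feed. It may favour a medium with more stable FGF2, but that is a legitimate advantage if it is the schedule the institute will use. The same goes for the common stirring speed. Differentiated or grossly abnormal cells could win on growth alone, but your markers and karyotype are reasonable protection for a comparison this short.

I would run it with two changes before ordering. First, adapt the cells to each medium for two or three passages, carrying mTeSR1 alongside. Second, take a well-mixed, wide-bore sample from each vessel before settling on day 6, count it by whole-aggregate lysis on the NucleoCounter, and rank growth on that, keeping the Accutase yield as a separate measure of recovery. I cannot say the winner will change, but I am fairly confident both risks justify asking purchasing for roughly two more weeks.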